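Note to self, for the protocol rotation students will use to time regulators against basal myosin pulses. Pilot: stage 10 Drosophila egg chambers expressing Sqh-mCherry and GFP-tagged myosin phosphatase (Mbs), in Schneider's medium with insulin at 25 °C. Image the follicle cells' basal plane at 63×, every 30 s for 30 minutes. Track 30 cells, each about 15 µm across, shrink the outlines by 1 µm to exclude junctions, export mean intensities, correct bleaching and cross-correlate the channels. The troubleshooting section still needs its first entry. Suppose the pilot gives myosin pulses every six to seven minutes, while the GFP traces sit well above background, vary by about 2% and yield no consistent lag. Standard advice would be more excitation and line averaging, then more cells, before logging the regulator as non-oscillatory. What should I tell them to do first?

Let's start with what the pilot already tells us. Myosin pulses every six to seven minutes, so the chambers are active and we are in the right plane. We have about thirteen frames per cycle and four or five cycles per cell, which should reveal a substantial oscillation. Could we be short of photons? The GFP is well above background, and each mean pools many pixels, so that is a weak first suspect. More light could also bleach or damage a preparation that is working.

Now let's follow a phosphatase molecule through a pulse. It may leave the cytoplasm, bind an actomyosin fiber a few microns away, and later let go. Our optical section includes cytoplasm just above the fibers, and our outline covers nearly the whole basal face, so we could be counting that molecule equally before, during and after binding. The fibers would brighten, the gaps would dim, and the mean would barely move. Recruitment that travels across the cell could cancel in the same way, and adding cells would recover neither pattern.

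Why, then, would myosin show up? Its mean can pulse if enough is drawn in from deeper in the cell, but Mbs need not have the same bound fraction or reservoir. Mbs might also really be steady. So far we have only shown that its total within the outline changes little.

I'm confident about the first step, though not that it will uncover an oscillation. We should write: "Before acquiring anything new, reopen the existing movies and test for redistribution within each cell. Divide the outline into fixed patches about 2 µm across, covering both fibers and gaps, and cross-correlate GFP with myosin patch by patch. Accept a lag only if it recurs across cells and the correlation exceeds that obtained by pairing patches from different cells."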